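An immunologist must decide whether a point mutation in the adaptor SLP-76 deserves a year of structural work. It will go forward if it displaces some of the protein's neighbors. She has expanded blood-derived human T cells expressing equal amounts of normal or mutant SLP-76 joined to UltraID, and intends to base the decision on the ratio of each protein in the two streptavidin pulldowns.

Each measured ratio is approximately (B + M)/(B + W), where B is background and M and W are the labeling produced by mutant and normal bait. When M and W are much smaller than B, the ratio approaches one whatever the mutation does. A conventional pulse of 50 µM biotin for 10 minutes can put expanded primary T cells in exactly that position, so a disruptive mutation would look harmless.

Shrinking B through biotin deprivation risks stressing the cells. She should instead increase M and W by adding aqueous biotin to 500 µM in normal medium for 16 hours at 37°C, or about 2 hours if timing matters.

Background may grow too, and these values are not established optima. She should therefore blot both doses at both longer times, choosing the least exposure that separates normal bait from unsupplemented and control-fusion samples without altering viability, CD69 or cytokines. After thorough washing and capture, known partners must be enriched with normal bait. Only then can reproducible ratios, checked against total lysates, decide the project.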